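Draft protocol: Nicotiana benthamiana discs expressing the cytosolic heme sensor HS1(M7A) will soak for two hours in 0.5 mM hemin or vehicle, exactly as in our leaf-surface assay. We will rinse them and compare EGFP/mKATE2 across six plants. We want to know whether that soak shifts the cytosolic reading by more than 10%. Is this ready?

Comments: A compound is applied outside tissue and read inside it, where restricted entry can masquerade as insensitivity. Hemin can leave leaf sensors unchanged, probably through poor uptake. Reports conflict, so anyone validating a sensor should check it against 5-aminolevulinic acid, which raises labile heme, and gabaculine, which lowers it.

That ambiguity matters only when drawing conclusions about the sensor or heme biology. You are asking what this exact soak does to the reading, and an unchanged ratio answers that whether or not hemin enters. Proceed as drafted:

1. Pair hemin and vehicle discs from each leaf.
2. Divide summed EGFP by summed mKATE2 in each region.
3. Compare the treated-to-mock confidence interval with your 10% limit.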